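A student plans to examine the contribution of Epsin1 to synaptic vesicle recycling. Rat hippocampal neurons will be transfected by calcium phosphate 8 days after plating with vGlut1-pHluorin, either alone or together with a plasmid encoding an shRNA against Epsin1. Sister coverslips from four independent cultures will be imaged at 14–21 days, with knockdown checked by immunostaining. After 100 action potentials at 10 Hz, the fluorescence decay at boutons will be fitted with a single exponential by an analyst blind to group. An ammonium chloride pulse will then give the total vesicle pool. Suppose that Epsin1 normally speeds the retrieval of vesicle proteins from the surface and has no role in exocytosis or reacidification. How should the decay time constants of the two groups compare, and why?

The Epsin1 knockdown boutons should have a longer decay time constant than the controls, meaning that their fluorescence returns to baseline more slowly.

The pHluorin faces the vesicle lumen, where it is quenched at a pH of about 5.5. Exocytosis exposes it to the neutral bath, and it brightens. It dims again once it has been retrieved and the new vesicle has reacidified. The decay after stimulation therefore reflects both retrieval and reacidification. Reacidification takes only a few seconds and is unaffected here, so the difference between groups will reflect retrieval. With less Epsin1, vGlut1-pHluorin stays on the surface longer and remains bright longer.

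One might wonder whether every imaged neuron in the knockdown group actually received the shRNA, since it is on a separate plasmid. However, plasmids precipitated together with calcium phosphate usually enter the same cells, and immunostaining checks the knockdown. An occasional neuron with only the reporter would behave like a control, slightly shrinking the difference without reversing it. The six or more days between transfection and imaging also allow reasonable time for existing protein to turn over.

Ammonium chloride neutralises the vesicles and reveals the total reporter pool, allowing responses to be compared between boutons with different expression levels. This scaling does not alter the time constant. Exocytosis should be unchanged, although the knockdown peak may be slightly higher because less reporter is retrieved during the ten-second train.

The size of the slowing depends on how complete the knockdown is and how well other adaptors compensate, so it cannot be predicted from the information given. Its direction is clear: **τ (knockdown) > τ (control)**.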